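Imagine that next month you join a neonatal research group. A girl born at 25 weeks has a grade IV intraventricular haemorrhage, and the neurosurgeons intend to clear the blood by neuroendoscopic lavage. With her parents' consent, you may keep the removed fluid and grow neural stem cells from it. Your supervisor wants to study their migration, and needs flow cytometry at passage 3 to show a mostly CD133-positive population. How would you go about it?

Many of you will start by thinking about growth factors. But you have a large decision to make before the sample even reaches the lab, so picture the operation. The surgeon enters the ventricle and can draw off bloody cerebrospinal fluid. Then irrigation begins, and a far greater volume flows out.

Grow cells from that great volume, and at passage 3 about 25 in every hundred will carry CD133. Grow them from the little that came out beforehand, and it will be about 65. Only the second culture is what your supervisor asked for. Could you combine them, so that nothing is wasted? You would probably just lower your purity.

Why the difference? Perhaps shed cells build up in the standing fluid and leave with it, though nobody knows, and you can act without knowing.

So go and see the surgeon before the day. Hand over a labelled 50 mL syringe, and ask for it to receive the very first fluid, with the irrigation still off. Spin down that sample on its own, and raise your migration cultures from it.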